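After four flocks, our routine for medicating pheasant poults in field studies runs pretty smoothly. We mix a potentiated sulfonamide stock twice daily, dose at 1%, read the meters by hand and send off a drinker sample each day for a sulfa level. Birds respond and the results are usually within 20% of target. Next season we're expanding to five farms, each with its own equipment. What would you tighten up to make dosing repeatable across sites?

I'd start by assaying the potentiator as well as the sulfonamide in your daily drinker samples. Assuming it's trimethoprim, it dissolves poorly in the alkaline conditions that keep sulfonamides in solution, and can settle out of a 100-fold stock while the sulfa result looks fine. Even fresh, uniform-looking stock with a solubiliser may deliver only a small fraction of it. The loss depends on the product and water system, so check each farm before relying on the labelled ratio. Birds may respond to the sulfonamide alone, so your results so far don't confirm that both are arriving.

1. Trial the product in each farm's water and equipment before the season. Record pH, hardness and any sanitiser or acidifier, since acid can precipitate the sulfonamide. Measure both drugs in fresh stock, 12-hour stock and the furthest drinker. A changed ratio suggests precipitation or degradation, whereas both being equally low suggests a mixing or dilution error, or lines still filling.

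2. Calibrate every doser and meter at the flows poults actually produce. At 1%, 10 litres delivered should draw 100 mL of stock, and I'd accept about 5% either way. Young birds can drink too slowly to drive a doser reliably.

3. Dose in mg/kg. Recalculate stock strength daily from bird numbers, recent sample weights and the previous day's water intake, because weather and age change consumption considerably.

4. Use one product and one written mixing method. Keep the twice-daily renewal, discard leftovers, prime lines to the far end and remove other water sources. Note rainfall too, as poults will drink from puddles.

5. Standardise readings and samples. Use fixed times after mixing, matching drinker positions and one laboratory, with samples kept cold and dark. Photograph the meters and weigh the leftover stock at each change, since comparing stock used with water used catches a faulty doser the same day.

6. Agree action limits beforehand. Your 20% is reasonable if applied to both drugs, with anything outside it prompting a stock check, recalibration and repeat sample.

If a farm's stock won't stay dissolved or one drug stays low, try half strength dosed at 2%, make it with deionised water or change formulation, then assay both at the drinker again. Where flow is too low for the doser, a header tank mixed at final drinking strength is more dependable.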